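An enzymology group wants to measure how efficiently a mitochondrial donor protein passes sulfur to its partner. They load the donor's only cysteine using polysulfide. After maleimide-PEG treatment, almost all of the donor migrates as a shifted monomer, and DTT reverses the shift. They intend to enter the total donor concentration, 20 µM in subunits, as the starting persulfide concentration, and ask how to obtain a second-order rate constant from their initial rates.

For a simple bimolecular transfer, k = v/([P][A]), where v is the initial rate, [P] is the free persulfide concentration and [A] is the acceptor concentration. Any error in [P] passes directly into k, so consider how the band used to estimate it arises.

Let p be the fraction of subunits carrying a free persulfide or longer chain, and let b be the fraction in sulfur-bridged dimers. The first group labels with efficiency e. The second can be cleaved during labeling, becoming PEGylated monomer with efficiency c. DTT strips both products, so the reversible shifted fraction is s = ep + cb.

When both efficiencies approach one, p = 1 and b = 1 give the same result. A complete shift therefore supports sulfur uptake even though every subunit might have been crosslinked. A disulfide control cannot supply c, because disulfide dimers withstand the label. Crosslinking has to be observed separately, which leads to this procedure.

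1. Load the donor exactly as for the kinetics, and divide it into three aliquots.
2. Keep the first unlabeled. Add 1–5 mM maleimide-PEG to the others, then excess DTT to the third.
3. Separate them in adjacent lanes by non-reducing SDS-PAGE, without boiling.
4. From the first lane, compute f = dimer intensity/(dimer intensity + monomer intensity). This is the decisive measurement. Stain roughly tracks protein mass, so f already counts subunits.
5. Set the upper limit [P] ≤ (1 − f) × 20 µM. It is a limit because some monomers may be unmodified.
6. Obtain intact masses with and without iodoacetamide, including the dimer region. A trapped persulfide adds 89 Da, with another 32 Da for each additional sulfur.

If f is negligible and the masses agree, the planned calculation stands. If half the donor is dimeric, [P] is at most 10 µM. The dimer might also donate sulfur, so a mixture yields only an apparent constant.

Bridge cleavage rests on limited, qualitative evidence, and desalting has not been shown to prevent it. Comparing the first two lanes tests whether it happens with this donor.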